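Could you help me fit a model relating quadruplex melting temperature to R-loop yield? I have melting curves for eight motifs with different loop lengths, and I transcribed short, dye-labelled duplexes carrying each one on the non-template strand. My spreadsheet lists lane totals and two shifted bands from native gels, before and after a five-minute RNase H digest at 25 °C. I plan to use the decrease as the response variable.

Change the response variable before fitting. Stable, short-loop quadruplexes can leave R-loops partly undigested, so your error could grow with melting temperature and flatten or even reverse the slope.

Fit (faster + slower band) / lane total, measured before digestion. Support those assignments by swapping out GTP: ITP with GMP should prevent both bands, while 7-deaza-GTP with GMP should prevent just the slower. Set aside anything migrating with quadruplex-folded, untranscribed DNA.

Evidence for this protection varies among labs, so collect digestion time courses at 25 and 37 °C for your most and least stable motifs.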